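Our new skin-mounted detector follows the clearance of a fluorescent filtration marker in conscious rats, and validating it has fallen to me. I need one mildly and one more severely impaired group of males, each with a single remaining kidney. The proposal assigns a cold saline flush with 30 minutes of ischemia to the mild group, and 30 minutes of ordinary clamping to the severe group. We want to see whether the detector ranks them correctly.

Those labels could be backwards, making a good detector look faulty. Warm clamping this brief is mild, while cold saline can produce deeper, longer impairment. I'll provisionally make clamping my mild condition. If they want a gentler flush, I'll choose HTK preservation solution at 4 °C, its better temperature; saline harms about equally at 4 and 15 °C. Since the evidence is sparse and inconsistent across labs, I'll establish the ranking independently, with creatinine and necrosis scores on days 1, 3 and 5, before judging the instrument.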